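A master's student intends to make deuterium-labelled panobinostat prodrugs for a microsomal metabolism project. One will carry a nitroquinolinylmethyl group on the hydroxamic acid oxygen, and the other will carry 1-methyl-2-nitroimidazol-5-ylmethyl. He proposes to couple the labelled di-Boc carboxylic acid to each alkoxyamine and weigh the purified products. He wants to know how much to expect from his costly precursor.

**1. Can he assume the same yield for both couplings?**

No. The nitroquinolinylmethyl reagent keeps poorly but gives about 60–85% when fresh. The nitroimidazole reagent is also unstable in laboratory use, and its coupling cannot be relied on.

**2. How can he reach the nitroimidazole product without that reagent?**

He first isolates the protected hydroxamic acid, made in dry THF at room temperature with carbonyldiimidazole (1.5 equivalents, 4 hours) and then hydroxylamine hydrochloride (2.0 equivalents, 19 hours). To 0.57 mmol in 1.5 mL of dry DMF he adds sodium hydride (1.5 equivalents, −5 °C, 10–20 minutes), then the hazardous alkylator chloromethyl nitroimidazole (1.1 equivalents, room temperature, 18 hours). Runaway risk means small batches and no heating. Carbon NMR must confirm the oxygen-bound methylene before deprotection.

**3. What should he budget for, and choose?**

About 50–75% followed by 70–85% leaves roughly half overall before Boc removal. Alkylation is established on this scaffold, though never measured side by side with coupling. He should alkylate for the nitroimidazole and couple fresh reagent for the nitroquinoline.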